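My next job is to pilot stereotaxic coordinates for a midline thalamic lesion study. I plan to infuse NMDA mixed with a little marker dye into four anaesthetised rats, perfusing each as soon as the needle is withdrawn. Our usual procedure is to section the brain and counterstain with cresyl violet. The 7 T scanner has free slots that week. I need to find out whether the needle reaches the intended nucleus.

Would a scan earn its place? It does when rats face weeks of testing and a failed infusion would otherwise stay hidden until the end. In this target, T2 brightness at one hour sorts successes from failures, although it averages about five times final lesion size. For that final size I'd use the neuronal marker NeuN, as low-power cresyl violet gives only around half its volume. Those results vary by lab, so a survival study would need our own check of scan timing and stains.

But these brains come out immediately. There is no later work for a scan to save, and no mature lesion to measure. I only need a position, which ordinary histology will give me.

1. I'll record the coordinates and confirm that the skull is level for each rat.

2. After infusion and perfusion, I'll postfix the brain and cryoprotect it in sucrose.

3. I'll cut 40 µm coronal sections through the target, keeping all of them in order so that I don't lose the needle tip.

4. I'll photograph the dye before staining, since processing can wash it out.

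5. I'll counterstain with cresyl violet and match the landmarks to the atlas.

6. I'll mark the deepest point of the track and the centre of the dye, then note their offset from the target along all three axes. The dye tells me where the infusion landed, so I won't report its spread as a lesion volume.

7. If the first placements miss in a consistent direction, I'll adjust the coordinates by that offset and try them in the remaining rats. If they scatter, I'll check the head fixation and needle straightness first.

I'll leave the scanner slots for someone else and run this pilot with our usual histology.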